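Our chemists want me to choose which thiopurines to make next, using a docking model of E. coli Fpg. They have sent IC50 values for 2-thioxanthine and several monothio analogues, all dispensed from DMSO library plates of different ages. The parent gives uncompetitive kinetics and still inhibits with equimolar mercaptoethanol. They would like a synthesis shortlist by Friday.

A quick shortlist could reward whichever compounds have oxidised most in storage. In DMSO, 2-thioxanthine can form a disulfide that attacks Fpg's zinc finger, while the pure thione can be inactive even at 400 µM. I might be docking the wrong molecule. Neither supplied check reassures me: irreversible inhibition can look uncompetitive, and equimolar thiol may slow zinc loss only twofold or less.

So I'll request LC-MS on every stock, and new IC50 values from fresh, reduced, DMSO-free material. Evidence for the analogues is thin, so each needs its own test.

I'll also follow zinc release for an hour at 500 nm, using 5 µM Fpg, 100 µM PAR indicator and no EDTA. After calibrating against zinc and checking solvent and enzyme-free blanks, I'll fit A(1 − exp(−kt)). Each compound gets tested alone, with equimolar mercaptoethanol and with fivefold excess TCEP.

Anything releasing zinc goes for non-reducing mass spectrometry. An inhibitor enters my non-covalent model only if zinc stays bound while a known ejector releases it, dilution restores activity, and protein mass is unchanged.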